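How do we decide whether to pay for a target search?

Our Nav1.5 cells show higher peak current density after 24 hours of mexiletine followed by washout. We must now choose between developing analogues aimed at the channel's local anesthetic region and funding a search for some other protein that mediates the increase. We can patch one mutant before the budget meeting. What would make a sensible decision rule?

Most people would try F1760A and look for another protein if the increase persisted. That could waste your budget, because this mutation weakens acute block while sparing mexiletine's chronic enhancement.

Base the decision on Y1767A. Repeat your incubation beside wild type, calculate each drug-to-vehicle current density ratio, and test the construct-by-treatment interaction. If wild type rises and the mutant's ratio drops to about one, favor the channel program. Persistent enhancement would strengthen the case for searching elsewhere. This evidence is indirect, so check the mutant's expression and gating before committing.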